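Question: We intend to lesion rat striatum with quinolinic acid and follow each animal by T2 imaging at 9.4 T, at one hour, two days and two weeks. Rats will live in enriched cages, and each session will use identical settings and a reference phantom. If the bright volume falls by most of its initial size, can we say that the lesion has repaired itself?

Best answer: Scanner drift is the usual objection, but your phantom would expose it.

The harder problem is following damage through a signal that has a time course of its own. Reactions to injury can subside whether or not the lost cells are replaced. Your early brightness will probably be largely oedema, so its retreat could look like repair, and be credited to enrichment, even with every dead neuron still missing.

With thalamic NMDA at 7 T, brightness is greatest at one hour, barely appears with vehicle, and picks out successful lesions. Yet it overstates their volume about fivefold, and can vanish by two weeks despite permanent loss. Findings elsewhere are mixed, and your compound, site and magnet all differ, so check the pattern yourself.

Add vehicle controls and standard-housed lesioned rats, and compare first scans with histology. Measure NeuN-free volume at two weeks and in a later cohort. Avoid confirming shrinkage by low-power cresyl violet, which can show half the lesion and less over time. Because striatum can collapse, also compare spared volume with shams before claiming any recovery.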